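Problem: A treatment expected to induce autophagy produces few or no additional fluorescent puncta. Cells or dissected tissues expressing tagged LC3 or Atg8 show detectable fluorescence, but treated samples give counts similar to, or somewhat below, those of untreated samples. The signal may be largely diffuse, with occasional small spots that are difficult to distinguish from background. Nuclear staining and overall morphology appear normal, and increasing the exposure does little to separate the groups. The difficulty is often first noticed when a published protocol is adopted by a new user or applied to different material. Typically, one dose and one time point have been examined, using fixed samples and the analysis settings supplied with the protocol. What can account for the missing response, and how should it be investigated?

Most often, a single snapshot has missed the response, because autophagosomes can be cleared as fast as they form and GFP fades in lysosomes. Compare treated and untreated samples with and without 100 nM bafilomycin A1 for the final two hours. Greater accumulation in treated samples indicates increased flux.

Next, consider ineffective induction. Include starvation or 250 nM Torin 1 as a positive control, and sample at one, two, four and eight hours.

If that control also fails, suspect detection. Compare live and fixed material, omit detergent, and check the analysis masks by eye. Choose modestly expressing cells, since diffuse reporter hides puncta.

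If imaging remains ambiguous, blot for lipidated LC3 or Atg8 with and without bafilomycin. A negative result alongside working controls suggests the treatment doesn't induce autophagy in this material.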